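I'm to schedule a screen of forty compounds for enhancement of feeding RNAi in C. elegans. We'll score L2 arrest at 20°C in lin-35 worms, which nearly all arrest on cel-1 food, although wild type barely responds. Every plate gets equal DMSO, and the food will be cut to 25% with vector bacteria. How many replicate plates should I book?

Solvent effects are the usual worry, but DMSO is matched throughout. Replication depends more on the baseline, and we're setting ours by quartering a treatment that needs a sensitized animal to work. An all-or-none response can look saturated while barely clearing its threshold, so a small reduction may abolish it.

That is probably the position of cel-1 in lin-35. At 25%, even a useful compound could leave knockdown short of arrest, and extra replicates would only repeat the false negative.

Replacing just a third of this culture with vector can bring arrest down to about 5%. The evidence is thin, so the first booking is a pilot with density-matched cultures at 100%, 85%, 75%, 67% and 50% RNAi. I'll take the strongest mixture giving roughly 5–20% arrest, which is enough when I only want increases. Then I'll set replication from the scatter at that dose, with solvent controls in every batch.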